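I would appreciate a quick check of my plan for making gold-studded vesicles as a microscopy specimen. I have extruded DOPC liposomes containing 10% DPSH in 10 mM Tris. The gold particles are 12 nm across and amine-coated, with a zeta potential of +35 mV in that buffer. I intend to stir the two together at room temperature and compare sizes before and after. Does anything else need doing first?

You can mix them directly. DPSH vesicles need their charge reversed when the gold is negative, as citrate gold is, because repulsion then prevents contact. Your particles are positive, so the anionic membrane will attract them.

Stir for about two hours at several ratios, and choose the highest loading that stays dispersed. Compare each mixture with both starting stocks, looking for a larger Z-average, low polydispersity and no peak from free gold or clumps. Charge alone could hold these particles on, so include thiol-free liposomes if you want to investigate Au–S bonding.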